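An HIV researcher would naturally assume that a strain is resistant if an antibody never inhibits it by half. Yet some antibodies act reproducibly on many strains while levelling off below that mark. The 50% rule records all this activity as nothing. A lower threshold recovers it, provided that controls show it clears the background.

Something similar happens when bacterial genomes are compared from raw reads. Discarding sequences seen fewer than five times removes errors, but at modest depth it can also remove most real differences. In each field, a standard that strong positives meet easily wipes out the weak ones.

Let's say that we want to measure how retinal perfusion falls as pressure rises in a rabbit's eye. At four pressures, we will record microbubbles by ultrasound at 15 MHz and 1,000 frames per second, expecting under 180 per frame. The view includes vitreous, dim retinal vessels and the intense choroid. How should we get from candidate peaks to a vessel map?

You might suggest keeping the brightest 200. That would be our 50% rule, and the retinal bubbles our partly inhibited strains or thinly read sequences. Clutter and noise compete for places alongside the choroid, and probably push dim bubbles out. We could announce that retinal flow had stopped while blood was still moving.

The evidence is limited, but a cap above the expected count can remove this entire layer. Whenever a capped map lacks it, reprocess uncapped before blaming pressure. Use the vessel-free vitreous as the immunologist uses a control antibody, and ask whether coherent vessels rise above it.

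Relaxing the rule won't finish our job, though, because false localizations spoil the count. So register, filter by singular value decomposition over about 800 frames, and high-pass any remaining tissue signal. A 50 Hz cutoff suppresses axial speeds below about 2.5 mm/s, so lower it for our slowed flow. Subtract the standard deviation measured in the vitreous, separate the flow directions, and localize without a limiting cap, keeping tracks of at least 10 frames.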